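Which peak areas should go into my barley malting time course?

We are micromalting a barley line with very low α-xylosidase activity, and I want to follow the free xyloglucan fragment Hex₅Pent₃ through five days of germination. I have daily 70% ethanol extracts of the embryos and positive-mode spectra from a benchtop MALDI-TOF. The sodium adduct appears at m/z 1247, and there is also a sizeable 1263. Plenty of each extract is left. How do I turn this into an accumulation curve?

Best answer: The natural first move is to add the two areas, since grain contains plenty of potassium. Unfortunately, the potassium adduct at 1263.365 and the sodium adduct of an oxidized sugar at 1263.386 merge on your instrument. You could end up plotting mostly a different compound. Direct evidence for such oxidation comes from germinating xylosidase-deficient Arabidopsis seeds, so treat it as something to check in barley.

Take your leftover extracts into water and submit them for high-resolution LC-MS/MS in negative mode. Ask for chromatograms of both 1223.394 and 1239.389. These are deprotonated ions, so potassium cannot explain their 15.995 Da separation. Then request fragmentation of 1239. A normal 4-substituted reducing-end hexose sheds 120 Da, but one bearing the extra oxygen sheds 136 Da, giving 1103 here.

If you confirm it, draw two curves, each normalized to a peak that stays steady. Do not assume sucrose does during malting. Extract an unmodified standard alongside some embryos to check that your preparation is not causing oxidation, and avoid quoting molar percentages without calibration.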